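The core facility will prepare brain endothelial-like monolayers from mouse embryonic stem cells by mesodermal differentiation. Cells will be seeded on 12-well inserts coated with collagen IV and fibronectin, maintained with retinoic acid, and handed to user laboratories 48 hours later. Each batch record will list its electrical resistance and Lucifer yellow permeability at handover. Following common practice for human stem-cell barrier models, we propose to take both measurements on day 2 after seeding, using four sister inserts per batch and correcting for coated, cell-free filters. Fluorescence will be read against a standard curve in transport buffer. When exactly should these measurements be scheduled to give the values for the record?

What does the record need to describe? It needs the state of the monolayers when users receive them, 48 hours after seeding. It does not claim to give their best or eventual performance.

Could mouse cells mature on a different schedule from human cells? Yes. They keep dividing, laying down matrix and remodelling their junctions after seeding. Their resistance might peak earlier or later, and mesodermal cultures may be much leakier than the familiar human models. Does that change the date? I don't think so. It would matter if I were looking for the peak. Here handover fixes the time, and a reading from another day would describe a different monolayer.

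Could the cells change during the test? They could respond to cooling, fresh buffer and handling. Resistance is especially sensitive to temperature and medium changes. That tells me to read it before washing for the dye assay. Could they distort the dye signal? Lucifer yellow passes mainly between cells and is poorly taken up, so I expect little loss in a short assay. The standards in transport buffer match the samples well enough.

Does testing harm what users receive? No, because sister inserts take the handling. Do the filter and coating bias the values? The coated blanks account for them. Four inserts also give a reasonable view of variation within a batch.

I find no good reason to move the measurements, and I am confident that day 2 suits this record. Go ahead as proposed, at 48 hours after seeding, alongside handover. Read resistance first, at a consistent temperature. Then run Lucifer yellow immediately on the same sister inserts, over about an hour.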